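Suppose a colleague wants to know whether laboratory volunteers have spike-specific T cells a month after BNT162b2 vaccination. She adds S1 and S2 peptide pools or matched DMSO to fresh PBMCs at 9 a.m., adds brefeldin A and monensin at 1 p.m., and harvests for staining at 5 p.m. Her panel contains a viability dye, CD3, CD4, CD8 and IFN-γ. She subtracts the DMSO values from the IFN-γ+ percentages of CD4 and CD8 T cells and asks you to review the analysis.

Her analysis is sound. The time to worry about such a simple panel is when spike stimulation lasts 24 hours. By then, bystanders such as MAIT, γδ T and NK cells account for most IFN-γ+ cells, and subtracting DMSO does not remove them. Her cultures run from nine to five, however, and at eight hours the IFN-γ comes only from conventional T cells. She needs no additional markers or controls. She should report her background-subtracted percentages as the spike-specific CD4 and CD8 IFN-γ responses.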